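In ⁵⁵Fe pull-downs of the human mitoribosome from HEK293 cells, depleting a core Fe-S assembly factor such as ISCU2 may raise counts instead of lowering them, though the size of the rise is not established. The usual test, which looks for a drop, could then make you dismiss a real cluster.

Cells depleted of core factors accumulate iron. A possible explanation for the extra counts is that this iron forms aggregates that come down with the resin. It could instead bind the ribosome itself, and a tag-only control would miss that.

Results differ between labs, and the effect is not established for other complexes, so check your own material. Run bait and tag-only pull-downs with and without confirmed core knockdown. Count lysate and resin ⁵⁵Fe, and blot the recovered complex.

- If bait counts fall with steady background and recovery, keep the usual test, since contaminating iron can only add counts.
- If they stay flat or rise while lysate iron or background rises, the test is uninformative.
- If nothing changes, seek independent evidence before accepting or rejecting the cluster.

Core knockdown still works with ³⁵S labeling of mitochondrial translation, but a drop there shows a need for Fe-S assembly in general, without singling out the ribosome's own clusters.

You can test specificity another way, by depleting the cluster-ligating subunits. In HEK293 mitoribosome pull-downs, co-depleting mS25 and bS18m lowers the signal from about three times background to background, while cellular ⁵⁵Fe stays similar. Depleting either subunit impairs small-subunit assembly in HeLa cells, so the drop ties the iron to the particle without locating it at the cysteines.

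One way to set this up is to use an inducible, FLAG-tagged non-ligating subunit, such as mS27, and measure background with mitochondria-targeted FLAG-EGFP. Transfect siRNA on days 0 and 3, alongside a mock treatment. Add ⁵⁵Fe-transferrin after the second transfection, induce the bait with 2 μg/ml doxycycline on day 4, and harvest on day 6. Pull down from lysed mitochondria-enriched fractions. Divide lysate and resin counts by input protein, and blot for bait and partners to see how much complex you recover.

Whenever extra iron could be masking your signal, test specificity by depleting the ligating subunits. Confirm that lysate ⁵⁵Fe stays similar across conditions, and look for bait counts to fall toward background.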